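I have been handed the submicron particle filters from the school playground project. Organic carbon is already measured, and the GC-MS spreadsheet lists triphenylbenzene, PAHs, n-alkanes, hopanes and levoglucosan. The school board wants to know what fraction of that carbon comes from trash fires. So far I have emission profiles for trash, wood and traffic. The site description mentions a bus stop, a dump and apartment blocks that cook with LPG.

My mass balance needs LPG too, even without a unique tracer. A natural gas profile can stand in. Its carbon may be just 1–2%, but its PAHs must go somewhere, and giving them to trash could raise that estimate by around half. Triphenylbenzene is only one weighted constraint, so it won't hold trash still. I'll keep gas in the base run, then remove only gas to measure the shift, since its size is poorly established. I mustn't take similar fit statistics or less unapportioned carbon as permission to drop it.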